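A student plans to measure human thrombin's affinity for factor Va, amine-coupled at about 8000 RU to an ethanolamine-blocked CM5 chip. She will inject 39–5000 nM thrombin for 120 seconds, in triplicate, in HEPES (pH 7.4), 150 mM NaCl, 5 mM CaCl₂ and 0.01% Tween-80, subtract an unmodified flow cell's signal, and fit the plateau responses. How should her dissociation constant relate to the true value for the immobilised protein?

An equilibrium fit obtains the dissociation constant from the concentration at which the response is half maximal. Thrombin binds factor Va through its exosites with roughly micromolar affinity, and such interactions usually equilibrate within seconds, so 120 seconds should be ample. Her 128-fold concentration range should span the midpoint and show the curve bending towards saturation.

The dense surface may slow the approach to equilibrium through mass transport, but it does not shift the plateau, because flow keeps replenishing the thrombin. Likewise, any factor Va inactivated by coupling lowers the maximum response without changing the affinity of the sites that remain.

One might wonder whether micromolar thrombin sticks non-specifically to so much protein, since an unmodified flow cell cannot correct for that. It would add a roughly linear signal and push the fitted constant upwards, but only if it were sizeable beside the specific response. Thrombin is about 37 kDa and factor Va about 170 kDa, so 8000 RU gives a theoretical capacity of roughly 1700 RU. Even if only a third is active, that leaves nearly 600 RU, and sticking would have to contribute something like 100 RU or more to matter much.

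That is unlikely here. Her highest concentration is only about 0.2 mg/mL of a soluble protein, 150 mM salt screens weak electrostatic attraction, Tween suppresses hydrophobic adsorption, and ethanolamine has capped the reactive esters. The reference cell removes the bulk refractive index change and approximates any binding to dextran. A few tens of RU left over at the top concentration would move the estimate only modestly.

Her dissociation constant should therefore be close to the true value for immobilised factor Va, within ordinary experimental and fitting error.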